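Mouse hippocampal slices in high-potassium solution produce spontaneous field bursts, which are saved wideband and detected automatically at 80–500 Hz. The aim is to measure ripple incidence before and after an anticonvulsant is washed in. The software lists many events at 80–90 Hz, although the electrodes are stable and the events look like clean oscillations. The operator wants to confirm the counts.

Most people begin by steepening the filter or tightening spike rejection. Neither helps if these are short gamma bursts, which are real oscillations whose spectra extend above 80 Hz. Filtering removes their true peak and leaves an apparent one near the edge.

**Remedy:** Keep the detection times, but remeasure frequency without the band-pass and with a lower search limit. Apply a Stockwell transform to one second of raw signal per event. At the top of the filtered envelope, find the peak between 60 and 500 Hz, after dealing with any 60 Hz hum.

**Acceptance:** The lowest power between 40 Hz and the peak must be less than 0.8 of peak power. The peak must also top half the closest maximum below that dip. Both conditions should hold over the envelope's half-maximum width. These settings are not established for slices, so adjust them against inspected traces.

**Reporting:** List gamma (below 80 Hz), ripples (80 to under 250 Hz) and fast ripples (250–500 Hz) separately for each condition.

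**If values now crowd at 60 Hz:** Lower both search limits where hum allows, and verify against raw cycle lengths.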